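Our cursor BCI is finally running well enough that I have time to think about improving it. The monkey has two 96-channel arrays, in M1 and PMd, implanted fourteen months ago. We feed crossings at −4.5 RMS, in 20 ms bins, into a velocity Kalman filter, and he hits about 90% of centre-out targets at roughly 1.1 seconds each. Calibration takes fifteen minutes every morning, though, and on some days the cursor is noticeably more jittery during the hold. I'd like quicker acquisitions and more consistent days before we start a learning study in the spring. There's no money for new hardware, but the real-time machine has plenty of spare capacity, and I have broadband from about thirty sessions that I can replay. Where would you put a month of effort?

I'd spend most of the month on ReFIT-style recalibration, assuming you aren't already using it, and on carrying the decoder over between days.

- In week one, replay good and jittery days, comparing noise, thresholds and channel rates. Try a common average reference per array, thresholds from −3.5 to −4.5 RMS, and spike-band power (300 to 1,000 Hz), which often recovers useful signal on ageing arrays. If jittery days still show excess crossings within ±0.5 ms across channels, try whitening the voltages across channels before thresholding (ZCA, with covariance from spike-free data). This reduces shared background that referencing misses, though it may not improve control.
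- In week two, refit on closed-loop data with velocities rotated towards the target and set to zero during the hold. This should improve stopping as well as speed.
- In week three, start from yesterday's decoder, update channel means and variances, drop unstable channels and refit on two or three minutes of data, blended with recent sessions.
- In week four, alternate old and new decoders in blocks, measuring travel time and settling time separately. Replay can't show how he'll correct errors, so choose on closed-loop results.

If hold jitter persists, add a move/stop classifier that scales down velocity, since extra smoothing adds lag. A recurrent network trained across sessions is the next option, but it makes learning harder to interpret.

Freeze the pipeline before spring and turn off adaptation during the study, so that decoder changes can't pass for learning.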